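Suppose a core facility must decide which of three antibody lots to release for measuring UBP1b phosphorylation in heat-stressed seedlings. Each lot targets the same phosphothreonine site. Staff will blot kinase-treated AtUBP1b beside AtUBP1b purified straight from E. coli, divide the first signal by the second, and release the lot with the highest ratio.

Question 1. What could make this ranking misleading?

It assumes that the denominator represents unphosphorylated protein. Bacterially made AtUBP1b already carries phosphate on serine, threonine and tyrosine. If the target site is occupied, even a perfectly specific lot will give a poor ratio.

Question 2. How should staff check the reference?

They should blot about 5 µg with and without lambda phosphatase, alongside a known phosphoprotein. Treatment uses 2000 units per 10 nmol in 50 µL of buffer with 2 mM MnCl2, for 1 hour at 30 °C. By visual assessment only, this clears phosphothreonine signal from AtUBP1b's lower band but leaves some in the upper. That remainder might be resistant phosphate, unfinished digestion or nonspecific binding.

Question 3. When can they release a lot?

They first need a trustworthy reference. If treatment removes the signal, they can use treated protein after removing the phosphatase. Persistent signal calls for mass spectrometry or a Phos-tag gel. They should then rank the lots on kinase and no-kinase samples from one checked preparation, and hold release until then.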